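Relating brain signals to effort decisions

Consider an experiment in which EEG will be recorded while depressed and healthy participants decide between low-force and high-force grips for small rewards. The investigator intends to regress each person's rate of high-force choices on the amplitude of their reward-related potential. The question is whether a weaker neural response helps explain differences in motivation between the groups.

The behavioural measure needs examining before it is linked to the EEG. Some grip samples contain about threefold more people who select high force without exception in the depressed group than in the healthy one. They raise the depressed mean at low reward, so a routine regression may end up explaining an apparent eagerness that most patients lack. Because laboratories differ in whether they see this, each dataset requires its own inspection.

First tabulate these participants by diagnosis. Next, estimate the group differences at low reward, at high reward and in the increase between them, once with everybody and once without the subgroup. Finally, fit the EEG regression to both samples and compare slopes and confidence intervals.

This reveals which conclusions rest on the subgroup, although it cannot identify the more accurate analysis. A high-reward shortfall confined to the reduced sample awaits confirmation, since discarding more ceiling scores from one group necessarily drags its mean down.

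Where the subgroup is small and balanced and estimates are stable, give the counts and retain the complete regression. In every other case, show both regressions with the subgroup rates.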